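A distant disulfide can rescue binding in a stable helical graft

In a small helical bundle carrying a grafted binding motif, one disulfide far from the motif can raise apparent affinity more than tenfold, turning a design with no detectable binding at submicromolar concentrations into a nanomolar binder. The distant pair can outperform pairs in or beside the motif, even when the parent already melts near 70°C. Treating distant crosslinks as neutral can therefore discard the best variant. Stability alone also misleads, because a design can stay helical at 90°C and still fail to bind.

One untested explanation is that the parent rarely holds the motif in its binding shape, and tying the helices together makes that shape more common. A less likely possibility remains open: some molecules may form disulfide-linked dimers that grip two receptors on a sensor surface and inflate the apparent affinity.

If a folded graft does not bind, make several variants with one disulfide each, spread across the bundle. Include a scaffold-only pair joining the far ends of the motif-bearing helices. Choose positions at a suitable bonding distance, preserve the receptor contacts, and select by binding. Measure binding even when a disulfide is added only for stability. Extra cysteines carry a risk of mispairing.

To rank your variants, purify monomers and verify them on a non-reducing gel. Compare them with the parent across a concentration series, using the natural binder as a positive control. Keep the tightest binder, although winning does not reveal the mechanism. Before quoting a surface-measured affinity, confirm it in solution, and rerank in solution if the gain disappears. If nothing improves, confirm that the disulfides formed, then try other sites or redesign. If the natural binder fails, fix the assay.

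The effect is established for one far-end pair in a designed three-helix bundle, so distant sites deserve testing but cannot be assumed to win. A rescued graft can still bind far more weakly than the natural protein.

Skip the scan if a monomeric design already binds and lasts well enough. Redesign the core instead if the protein must work under reducing conditions, and fix missing essential contacts or interface clashes first. Otherwise, test several single disulfides, include a distant one, and let measured binding decide.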